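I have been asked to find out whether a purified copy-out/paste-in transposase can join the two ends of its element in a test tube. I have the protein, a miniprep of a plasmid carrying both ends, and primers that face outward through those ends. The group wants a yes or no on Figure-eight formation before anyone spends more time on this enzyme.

My miniprep is mostly supercoiled, and that could make an active enzyme look dead. Such a transposase can favor supercoiled targets for integration yet join ends detectably only on linear donor. So I will cut the plasmid once in the backbone, sparing both ends and their flanks, before adding protein. Cutting afterward cannot recover junctions that never formed. Linear donor will be my main condition, with an equal amount of supercoiled donor beside it. The evidence for this preference is thin, so that comparison will show whether it applies to my enzyme.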